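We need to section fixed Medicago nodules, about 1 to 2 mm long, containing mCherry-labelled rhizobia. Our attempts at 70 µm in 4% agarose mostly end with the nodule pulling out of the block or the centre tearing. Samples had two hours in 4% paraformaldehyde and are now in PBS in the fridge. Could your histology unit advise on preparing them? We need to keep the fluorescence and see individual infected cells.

Both problems should be fixable while staying with agarose and a vibratome. Pulling out usually means a wet surface or a block softer than the tissue, while a torn centre suggests incomplete fixation or cutting too fast.

For your existing samples, shave a sliver off one side and refix in 4% paraformaldehyde in PBS, with 15 to 30 minutes of gentle vacuum and then overnight at 4 °C. Do the same for new harvests. Avoid glutaraldehyde, which adds autofluorescence, and alcohol dehydration or paraffin, which can destroy the mCherry signal.

Rinse, blot the nodules well and embed in 6% low-melting agarose at about 40 °C, swirling to displace the surface buffer. Leave 2 to 3 mm of root attached as an anchor, and lay the nodule flat for longitudinal sections. Chill, trim to a short block and superglue it down. Cut at 100 µm in cold PBS with a fresh blade, starting around 0.1 to 0.2 mm/s and 1 mm amplitude. Confocal imaging will resolve individual infected cells at that thickness, especially with calcofluor white outlining the walls.

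If the centres still tear, infiltrate with sucrose in steps to 30%, freeze in OCT and cryosection at 20 to 30 µm. For a quick check of the signal, halve a nodule with a razor and image the cut face.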